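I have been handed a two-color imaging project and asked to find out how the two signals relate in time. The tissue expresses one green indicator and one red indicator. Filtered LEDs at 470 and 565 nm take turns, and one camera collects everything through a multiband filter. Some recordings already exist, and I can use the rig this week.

My first instinct is to subtract red from green and trust the red frames, since green indicators barely absorb at 565 nm. But that assumes the LED emits only what its label says. If it is phosphor-converted, it has another peak around 425 nm, possibly outside the range its bandpass blocks. Any green fluorescence excited that way goes straight through my emission filter. I could end up correlating the green sensor with itself.

So I will first look up the complete LED and filter curves and put a 450-nm longpass in the 565-nm beam. I cannot predict how much this matters, especially as many sensors respond weakly to ligand under violet light. A green-only specimen, with the longpass in and out, will tell me whether the signal falls more than transmission loss explains. If so, I must record again.

Only then can I use F470 − C × F565, with C measured from pure red protein at my settings. I will apply it before ΔF/F, if needed, and treat a negative zero-lag dip as possible oversubtraction.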